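Uracil-removing enzymes are added to sequencing libraries to destroy unwanted adaptor dimers. In ancient DNA they also attack the sample's own uracils, the damage that authenticates it. That signal can vanish from one end of the molecules while yield looks normal.

Gel filtration sorts proteins by size to reveal complexes. Yet partners joined by opposite charges can separate as salt weakens their attraction and the column dilutes them, so they appear not to bind.

By different routes, both procedures erase something they were supposed to reveal.

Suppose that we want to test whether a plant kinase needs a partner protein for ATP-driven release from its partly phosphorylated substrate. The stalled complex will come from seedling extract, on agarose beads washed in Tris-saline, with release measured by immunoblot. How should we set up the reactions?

Here too, preparation could remove a fragile part unnoticed. Like the column, washing carries off whatever dissociates, possibly including the kinase's ADP. Like library yield, protein recovery would give no warning. ATP could then bypass regulated exchange, making the partner seem redundant. This is untested for this kinase, so check by replacing the ADP:

1. Split the beads in buffer containing 10 mM MgCl₂.
2. Preload half with 10 µM ADP, trying several durations. Do not rewash.
3. Add buffer, 100 µM ATP, partner, or both. Titrate the ADP-to-ATP ratio, then fix it.
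4. Look for slower ATP-only release after loading, reversed by the partner.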